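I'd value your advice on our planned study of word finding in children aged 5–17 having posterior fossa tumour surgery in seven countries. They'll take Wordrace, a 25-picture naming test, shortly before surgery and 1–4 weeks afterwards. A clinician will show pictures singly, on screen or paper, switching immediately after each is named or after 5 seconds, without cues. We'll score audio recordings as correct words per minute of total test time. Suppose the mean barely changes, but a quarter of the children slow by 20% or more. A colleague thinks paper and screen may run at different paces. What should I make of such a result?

Paper and screen both display a picture, but each also adds time to the score. A page must be gripped, turned and settled, whereas a screen needs a keypress. As a rough estimate, a fluent child might finish in 35 seconds. A 20% fall in rate then requires about 9 extra seconds, or 0.35 seconds per picture, which page turning could readily supply. An unchanged format and examiner would largely cancel within each child, but a move from screen to paper at the bedside would not.

The five-second limit also magnifies small lapses. At that pace, two extra misses add about 7 seconds and remove two words, cutting the score by over 20%. Fatigue or slowed articulation could likewise lower it without impairing word retrieval.

A steady mean with a quarter slowing implies that others sped up. Practice or clinical relief could explain that, but so could format switches in both directions.

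The result therefore cannot yet be read as a quarter of children developing word-finding difficulty, because the colleague's effect is large enough to mimic it. Format and examiner should be recorded and held constant for each child, ideally using screens with an audible marker of picture onset. Latency from picture to speech onset should be scored separately from errors. Slowing that persists on that measure, beyond ordinary retest variation, would support a real affected subgroup.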